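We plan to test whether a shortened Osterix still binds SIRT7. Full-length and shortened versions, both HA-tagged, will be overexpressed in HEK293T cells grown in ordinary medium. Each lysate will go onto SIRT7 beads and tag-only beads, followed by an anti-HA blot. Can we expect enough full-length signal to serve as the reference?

Work backward from the band. Its strength depends on how much prey the beads retain, which depends on how much prey capable of binding the cells supply. The source of the prey therefore decides the preparation. Endogenous Osterix from MC3T3-E1 cells is captured poorly unless the living cells receive nicotinamide. Your reference, however, is Osterix overexpressed in HEK293T cells, which binds SIRT7 strongly without treatment. It follows that ordinary medium will do. Harvest the cells untreated, subtract tag-only background, and compare the two constructs relative to their own inputs.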